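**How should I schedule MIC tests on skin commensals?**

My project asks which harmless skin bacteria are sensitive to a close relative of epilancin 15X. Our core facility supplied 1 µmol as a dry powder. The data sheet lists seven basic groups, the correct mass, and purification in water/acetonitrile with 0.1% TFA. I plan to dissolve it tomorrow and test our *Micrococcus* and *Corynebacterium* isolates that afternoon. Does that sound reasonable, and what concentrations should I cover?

**Best answer:** Push the assay back four or five days, because the peptide needs at least three lyophilizations from dilute HCl before you make a stock.

Given that purification, its positive charges will be paired with trifluoroacetate. People often dismiss this because the amount reaching the wells is too small to alter growth. However, it can make this kind of peptide look much less potent, so you might label a sensitive isolate insensitive. Subtracting the counterion's weight won't solve that, and neither will another drying from water. You need acid to turn it into TFA that can evaporate.

Here is what I would do:

1. Keep a little of the powder as an untreated reference. Yours is already dry, but liquid fractions would first need diluting with water and lyophilizing.
2. Add about 7 mL of 2 mM HCl to the rest. The volume in mL for one equivalent is µmol × basic groups ÷ 2, or 3.5 mL for you, so this supplies about two. Don't try to save time with much stronger acid, as the dehydroamino acids may suffer.
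3. Freeze it in liquid nitrogen and leave it on the lyophilizer overnight to dry fully.
4. Go through the acid addition and drying at least two more times.
5. Take up the resulting chloride salt in sterile water and measure how much you have. The label no longer applies after handling losses and a change of salt.
6. Run doubling dilutions from 20 down to 0.01 µM final. That range is meant for sensitive strains, so some isolates may grow throughout.

Ask the core to recheck the mass and, separately, to look for leftover trifluoroacetate by ion chromatography or fluorine NMR. Give future deliveries the same treatment.

I can't promise a particular improvement. This advice extends from 15X itself, and even there the mechanism and fold change aren't pinned down. Test your reference beside the treated peptide at equal molar concentrations, in replicate, remembering that MICs routinely wander by one well.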